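A microbiologist would naturally assume that a deletion mutant differs from its parent by one gene. Yet slow-growing mycobacteria tolerate losing their ESX-5 secretion system only when the outer membrane is leaky, so the mutants recovered carry envelope faults too. Growing out a damaging change selects cells that somehow avoid the damage.

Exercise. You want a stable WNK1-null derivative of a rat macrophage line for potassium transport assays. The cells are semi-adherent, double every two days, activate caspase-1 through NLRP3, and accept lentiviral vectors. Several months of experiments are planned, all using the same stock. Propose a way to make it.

Solution. Like the bacterial mutant, a null is recovered only if it can multiply with its defect. In immortalized mouse macrophages, WNK1 deficiency aggravates ion loss, probably killing cells through NLRP3. The rat line may therefore return only clones retaining an allele, falsely suggesting that WNK1 is indispensable. A disabled inflammasome would be the counterpart of the leaky membrane, and you can supply it deliberately.

Mouse nulls appear to be selected against unless NLRP3, ASC or caspase-1 is absent, when about 20% of clones are null. Whether rat cells agree needs checking. Delete ASC, verify that LPS plus nigericin releases no IL-1β, and then edit Wnk1 in both this derivative and the original. Compare null yields among 30–40 clones each by sequencing and immunoblot, and assay nulls against controls from their own parent.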